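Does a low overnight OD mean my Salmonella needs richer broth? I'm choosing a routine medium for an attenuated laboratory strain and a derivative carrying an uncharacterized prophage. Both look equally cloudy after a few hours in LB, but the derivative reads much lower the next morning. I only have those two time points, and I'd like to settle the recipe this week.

Check for lysis first. E. coli K-12 carrying the O104:H4 outbreak Stx2a phage can grow normally in plain LB, then sink during early stationary phase to around 10-30% of parental final OD, apparently through spontaneous induction. That limited evidence cannot predict your Salmonella. Even lysogens of 933W, another Stx2a phage, can release nothing detectable uninduced.

Record 24-hour curves in each medium. Using qPCR, divide the final whole culture's phage-to-chromosome ratio by the exponential starter's. Declining OD plus a large increase suggests induction, whereas a low plateau without one suggests a metabolic limitation.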